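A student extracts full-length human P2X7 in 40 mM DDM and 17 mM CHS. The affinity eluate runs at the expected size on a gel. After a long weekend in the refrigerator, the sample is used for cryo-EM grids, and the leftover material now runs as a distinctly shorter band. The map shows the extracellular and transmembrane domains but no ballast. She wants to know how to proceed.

Question 1: When does the extraction mixture explain absent cytoplasmic density?

It does so when human P2X7 receives too little CHS, such as the 8 mM used for rodent receptors. She already supplied 17 mM, which supports complete maps.

Question 2: What is the natural reading of her result?

The shortened band indicates proteolysis during storage, which probably removed the ballast.

Question 3: What should she do next?

She should make a fresh batch with the same detergent mixture, include protease inhibitors, confirm the subunit size and freeze grids promptly.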